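A cell biologist naturally assumes that a brighter resazurin well holds more cells, since living cells convert this dye to a fluorescent product. In hormone-deprived prostate cancer monolayers, however, anti-androgens can increase fluorescence while cell number stalls or drops. Each cell probably processes more dye.

A yeast geneticist similarly takes a brighter reporter to mean a more active promoter. Mating pheromone, though, increases reporter protein per cell even from promoters it does not regulate, through an unknown mechanism. Both treatments contribute signal that gets credited to the wrong process.

**Worked case**

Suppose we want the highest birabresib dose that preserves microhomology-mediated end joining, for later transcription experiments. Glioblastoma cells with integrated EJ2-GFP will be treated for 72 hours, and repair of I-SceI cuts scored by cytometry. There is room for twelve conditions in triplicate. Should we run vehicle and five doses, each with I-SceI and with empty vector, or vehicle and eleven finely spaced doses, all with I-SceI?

Once again the treated cells manufacture the readout, so the drug may contribute to it directly. GFP represents repair as converted dye represents cell number, and unearned GFP would make a damaging dose appear harmless. This BET inhibitor can indeed make these cells fluoresce without nuclease. The mechanism is unconfirmed, and other drugs need not behave alike. Unlike the pheromone boost, this background is not a common factor that can be divided out.

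Choose the five-dose design, because finer spacing would only trace a biased curve more closely. Every drug and reporter needs its own no-nuclease samples, and these should be inspected first. Wherever they rise appreciably relative to the I-SceI signal, mark that dose as confounded. Retest it with non-replicating plasmids linearized beforehand, pretreating for two hours and reading at 24. Normalize to intact plasmids at each dose, and reject doses that lower plasmid repair even if the integrated signal looks normal.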